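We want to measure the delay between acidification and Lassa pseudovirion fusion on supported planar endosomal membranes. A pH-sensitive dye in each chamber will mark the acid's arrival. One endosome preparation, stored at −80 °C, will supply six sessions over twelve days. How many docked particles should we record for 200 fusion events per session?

Best answer: People usually worry about uncertain mixing time, but your dye supplies time zero. What undermines the count is expecting fresh performance after storage, since cold can disable working structures while preserving their components. In yeast membranes, frozen storage cuts the activity of the proton pump Pma1, so assays sized from fresh values fall short. Your event yield could similarly collapse, and you might record thousands of particles without getting a distribution.

Endosomes that have been frozen can form defective membranes that still dock particles but no longer allow fusion. Refrigerate the preparation at 4 °C instead, and finish within two weeks. Then divide 200 by your measured fusion efficiency. If that were 40% when fresh, you would need 500 docked particles. Budget for about a 25% decline, meaning roughly 670 late on, but set each session's count from its own control and check that the membrane remains smooth.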